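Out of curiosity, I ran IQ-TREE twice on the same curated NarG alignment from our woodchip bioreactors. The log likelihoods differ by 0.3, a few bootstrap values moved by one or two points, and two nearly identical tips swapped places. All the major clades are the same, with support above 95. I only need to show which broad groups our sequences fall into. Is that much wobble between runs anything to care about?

No, that wobble is normal. IQ-TREE's search and bootstrapping both involve randomness, a 0.3 log likelihood difference is negligible, and nearly identical tips carry too little signal to fix their order. You can go ahead with the figure:

1. Use the run with the higher (less negative) log likelihood.
2. Collapse or colour the major clades, labelling each with its reference taxa, support and number of your sequences.
3. Record the version, model, seed and bootstrap type and count, all of which are in the log. Support above 95 is strong for either standard or ultrafast bootstraps.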